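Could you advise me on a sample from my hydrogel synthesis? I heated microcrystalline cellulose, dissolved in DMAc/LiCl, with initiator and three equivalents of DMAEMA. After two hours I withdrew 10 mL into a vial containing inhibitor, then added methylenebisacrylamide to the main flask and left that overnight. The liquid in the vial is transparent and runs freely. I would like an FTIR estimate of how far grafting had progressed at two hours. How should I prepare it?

Most people would start by tipping the vial into excess water, and you should do just that. Direct precipitation misleads when DMAEMA has polymerized with a crosslinker, since insoluble gel particles then become embedded in the cellulose and add ester signal. You took your aliquot before the methylenebisacrylamide went in, so it needs no preliminary centrifugation.

Leave the precipitate in deionized water for five days, with changes every other day, to leach out free chains. Dry it under vacuum, then divide the intensity at 1724 cm⁻¹ by that at 897 cm⁻¹ for a relative grafting estimate.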